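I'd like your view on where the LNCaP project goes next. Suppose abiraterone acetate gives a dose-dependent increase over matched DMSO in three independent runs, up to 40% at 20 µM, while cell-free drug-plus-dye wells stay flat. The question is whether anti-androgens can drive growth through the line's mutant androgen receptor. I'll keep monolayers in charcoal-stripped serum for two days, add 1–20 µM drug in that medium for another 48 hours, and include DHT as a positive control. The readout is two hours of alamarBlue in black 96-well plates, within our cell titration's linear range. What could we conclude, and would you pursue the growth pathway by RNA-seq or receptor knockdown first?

Flat cell-free wells rule out the drug reducing the dye or fluorescing appreciably on its own. Matched DMSO accounts for solvent, and three independent runs make a chance result unlikely. The increase would therefore be real and dependent on cells. But alamarBlue reports the number of cells multiplied by each cell's reducing activity, and reading it as growth assumes that treated and untreated cells reduce the dye equally.

The cell titration does not establish that. It shows that more cells in one condition give proportionally more signal. Two days with a steroidal compound at up to 20 µM could change cell size, mitochondrial activity, reductase levels or NAD(P)H supply, and any of these could raise fluorescence without an extra division. DHT does not settle the matter, since androgens stimulate both metabolism and proliferation in LNCaP. These cells also divide slowly in stripped serum, so 40% more cells within 48 hours would be a substantial response.

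Receptor-driven growth remains plausible because the T878A mutant accepts several ligands that would not normally activate it. However, abiraterone acetate is a prodrug of a steroid synthesis inhibitor, and at these concentrations it may have other actions, so it cannot stand in for anti-androgens generally. For now, you could conclude only that it increases dye reduction per well. Neither proposed follow-up removes the ambiguity. Knockdown could abolish a receptor-dependent metabolic response and appear to confirm growth, while RNA-seq would probably find expression changes either way.

I would first repeat the dose series with DMSO and DHT, read alamarBlue, and then count stained nuclei in the same wells, fixing gently because LNCaP cells detach easily. If counts rise with the signal, do receptor knockdown next, using counts as the endpoint. If DHT raises counts but the drug does not, the increase reflects activity per cell, and I would drop the growth interpretation. RNA-seq should wait until there are demonstrably more cells to explain.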